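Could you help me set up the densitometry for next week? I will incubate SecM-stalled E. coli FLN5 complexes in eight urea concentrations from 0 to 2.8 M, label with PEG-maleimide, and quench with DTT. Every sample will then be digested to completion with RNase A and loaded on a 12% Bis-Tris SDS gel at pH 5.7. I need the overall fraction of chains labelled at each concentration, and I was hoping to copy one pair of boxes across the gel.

Copying the boxes is fine here. Bands from these complexes dip at intermediate urea when the chain is loaded with its tRNA still attached. Your samples are completely digested before loading, so you will be running free chains, and each species will migrate uniformly across the series.

Keep your order of operations, since quenching before digestion means the label records the chain's state before you freed it. On the zero-urea lane, draw a box around the unlabelled chain and another at the height of the PEG-labelled chain, using a high-urea lane as a guide if that band is faint. Copy both horizontally and look over the image as you would for any gel. Subtract local background and calculate labelled / (labelled + unlabelled), which gives the overall fraction you want.

Should a band appear below the full-length, unlabelled chain, suspect proteolysis or truncation, as there is no tRNA left to explain it. Your concentrations are all under the usual limit of about 3 M for ribosome work, so go ahead and plot all eight points.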